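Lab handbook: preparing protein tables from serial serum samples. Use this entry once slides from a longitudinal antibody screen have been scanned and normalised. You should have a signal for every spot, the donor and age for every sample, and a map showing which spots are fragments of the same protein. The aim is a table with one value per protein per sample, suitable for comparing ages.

Do not default to the highest spot. A fragment that is bright from the earliest age can hold the maximum steady while its neighbours change. Steps 1 to 3 detect this, and step 5 reduces it.

1. Measure agreement over time. Using log signals, calculate the Pearson correlation across ages for each fragment pair within each donor. Average over pairs and donors for each protein, because short series give unreliable individual coefficients.

2. Compare with proteins near background. Real antigens should generally show better agreement, so flag strongly bound ones that do not. Confirming that the top fragment never changes is no substitute, because a fragment stuck at the ceiling passes that test.

3. Plot fragments against age, starting with flagged proteins. Poor agreement can mean either a flat leader above changing fragments or one responder among silent ones, and these need different scores. Examine raw intensities too, since normalisation can obscure saturation.

4. Retain consistently bright fragments. They may carry the strongest true response. If possible, probe the array with human monoclonal antibodies of unrelated specificity, because a lack of binding argues against nonspecific capture.

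5. Average when a leader masks change. For k fragments with log signals x₁ to xₖ, use (x₁ + … + xₖ)/k. Include the leader and keep the set fixed so that ages remain comparable. Leave single-spot values alone.

6. View the mean, maximum and fragment trends together. The flat fragment still damps the mean, so if the protein looks nearly unchanged, also report that region and the remainder separately.

The maximum still suits a lone unsaturated responder or a simple question of recognition. With parallel fragments, either score works. Support for this procedure is narrow and saturation is an unproven explanation, so repeat the checks on each new dataset.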